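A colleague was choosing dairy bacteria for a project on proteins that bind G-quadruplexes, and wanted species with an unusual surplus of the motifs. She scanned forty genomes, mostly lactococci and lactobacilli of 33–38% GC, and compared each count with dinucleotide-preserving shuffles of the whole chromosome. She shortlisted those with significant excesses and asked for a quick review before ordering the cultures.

These genomes are AT-rich, yet they were shuffled whole. In such DNA, motifs often occupy G-rich patches a kilobase or more long, where they arise readily by chance. Shuffling the chromosome flattens those patches and sets the expectation too low, so most of the shortlist could be misleading. Before ordering, she should shuffle within non-overlapping 1-kb windows, preserving dinucleotides, rejoin the windows in order, and recount both strands. After about 1,000 repeats, she should shortlist only species whose real counts significantly exceed these local counts.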